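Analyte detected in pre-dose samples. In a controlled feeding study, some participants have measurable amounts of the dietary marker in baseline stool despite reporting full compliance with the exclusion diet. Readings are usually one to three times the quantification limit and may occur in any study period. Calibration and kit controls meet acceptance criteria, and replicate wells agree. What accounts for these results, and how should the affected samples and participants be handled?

The most likely cause is low-level, unrecognised dietary exposure, which is common despite honest reports of compliance. Variation near the quantification limit comes next, from stool matrix background or uneven sampling, neither of which kit controls or replicate wells test. Slow clearance of earlier intake or the previous dose may contribute, although dose carryover cannot explain first-period positives.

To separate these, re-extract two portions of homogenised stool alongside an extraction blank and known negative stool. A positive blank indicates handling contamination and calls for repeating the batch, while failure to repeat suggests sampling or threshold variation. Confirmed positives long after any known intake favour dietary exposure, and positives following high doses favour carryover. A steady signal in one participant suggests interference or a habitual source, which a urine test or independent method can help distinguish.

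Where possible, postpone dosing, review foods, medicines and supplements without blame, and resample after two or three days. Supplying all meals during run-in and requiring two consecutive negative stools should reduce recurrence. Lengthen the washout if carryover is evident. If you are measuring gluten peptides, they can reappear after several negative days, so also wait longer than a week after gram doses or a normal diet (two weeks is cautious but untested).

For periods already completed, retain the participants and report the measured values with a flag. Include baseline as a covariate rather than subtracting it, because residual marker changes over time, and run a sensitivity analysis without the affected periods. Set any exclusion rule before unblinding and apply it to all periods equally.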